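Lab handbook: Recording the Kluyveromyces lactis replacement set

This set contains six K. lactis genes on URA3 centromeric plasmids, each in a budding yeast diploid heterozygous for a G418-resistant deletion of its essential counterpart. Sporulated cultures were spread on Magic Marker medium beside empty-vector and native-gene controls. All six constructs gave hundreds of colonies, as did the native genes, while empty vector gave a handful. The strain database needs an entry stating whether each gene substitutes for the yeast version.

1. Look for constructs that resemble empty vector or are hard to call. Haploid-selection plates can overlook something like a third of true complementation, so such constructs need tetrad dissection before rejection. Here all six show a clear excess, which leaves no negative to recheck. Proceed from the plates.

2. Streak several colonies per construct and confirm growth on G418 and on medium lacking uracil. This verifies that they carry both the deletion marker and the plasmid.

3. Test the same isolates on 5-FOA. Only cells that have lost the URA3 plasmid grow there, so a haploid that relies on the foreign gene will fail. An isolate that grows well may be background and should not count.

4. Enter "complements" for each gene whose isolates depend on the plasmid. A clear excess with confirmed dependence is sufficient.

5. Write "not done" in the dissection column so that users know the basis of the call. Experience with these plates varies among labs, and their false-positive rate is poorly known, so inspect your own 5-FOA results before signing off.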